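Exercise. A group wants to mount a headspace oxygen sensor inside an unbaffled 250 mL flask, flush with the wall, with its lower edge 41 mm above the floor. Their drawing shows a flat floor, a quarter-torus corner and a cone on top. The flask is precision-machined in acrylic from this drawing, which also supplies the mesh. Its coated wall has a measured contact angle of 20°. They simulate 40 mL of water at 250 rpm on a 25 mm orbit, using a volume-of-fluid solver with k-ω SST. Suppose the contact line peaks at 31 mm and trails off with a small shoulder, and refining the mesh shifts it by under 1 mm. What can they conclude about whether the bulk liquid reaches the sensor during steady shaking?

The predicted crest is 10 mm below the sensor, and refinement moves it by less than 1 mm. What matters is whether some physical mismatch could use up the remaining gap.

Taking 25 mm as the orbit diameter, 250 rpm gives an acceleration of about 8.6 meters per second squared, tilting effective gravity by roughly 40 degrees. Pushing 40 mL into a wedge at that angle in a flask this size suggests a crest of a few centimeters, so 31 mm is plausible.

Shape would worry me with blown glass, because the corner and taper govern how the liquid climbs. Here the flask and mesh come from the same drawing, which removes that concern. The contact angle is measured, and the capillary length of water is under 3 mm, so modest differences between static and moving angles should not supply another centimeter.

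At much lower speed, the liquid could pass through a sloshing resonance, so height need not rise smoothly with speed. I estimate that resonance at around two cycles per second, well below the operating rate of about four. It could matter during startup, which is outside the question. Much faster shaking or a much larger fill would raise the crest, but both are controlled settings. Water is also far too thin for me to expect the loss of synchronized rotation that affects viscous broths.

The turbulence model may misrepresent the trailing shoulder, and the mesh may miss a thin residual film. Both concern liquid left behind the crest, whose height is governed mainly by volume, gravity and inertia. Droplets or condensation could still wet the sensor without any bulk contact.

They can reasonably conclude that the bulk liquid stays below the sensor during steady shaking at these settings, with roughly 10 mm of predicted clearance. I am fairly confident in that forecast and would keep the 41 mm position, provided the simulated peak repeats over successive orbits.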